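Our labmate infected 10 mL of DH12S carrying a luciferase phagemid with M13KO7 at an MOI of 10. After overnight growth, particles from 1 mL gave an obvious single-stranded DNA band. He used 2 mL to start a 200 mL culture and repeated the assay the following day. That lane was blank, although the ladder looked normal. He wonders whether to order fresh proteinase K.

These bands come from secreted particles, whose abundance in this system tracks how many cells the helper originally infected. His transfer multiplied the bacteria, but such dilution can end detectable production, even with abundant helper. He should bring 200 mL of uninfected culture to OD600 0.6, add helper at MOI 3–5, and finish in that flask. Higher doses gain nothing, while infecting at 0.05–0.1 sacrifices most of the yield. Reports from other labs conflict, so he should assay diluted and undiluted cultures together, using his existing enzyme for both.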